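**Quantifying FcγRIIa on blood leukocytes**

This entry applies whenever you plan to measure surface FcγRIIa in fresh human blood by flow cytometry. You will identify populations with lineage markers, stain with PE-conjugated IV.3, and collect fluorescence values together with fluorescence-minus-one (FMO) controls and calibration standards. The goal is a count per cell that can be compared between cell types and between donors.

1. **Pre-treat chilled, Fc-blocked cells with unlabeled 2B6 N297Q at 10 µg/mL.** It covers FcγRIIb, which saturating IV.3 otherwise binds on B cells. Such binding can inflate FcγRIIa counts and survives FMO subtraction. Its size on other cell types is not established.

2. **Add IV.3 at saturation.** Anything less undercounts FcγRIIa. As a first attempt, allow 15 minutes for 2B6 and 20 for IV.3, with no wash between them.

3. **Test the block yourself, because outcomes vary by lab.** Compare duplicate blocked, unblocked and FMO tubes for B cells, classical monocytes and your target.

4. **Resolve control problems.** Blocked B cells above FMO call for a 2B6 titration and a search for other background. Markedly dimmer monocytes call for a review of blocker dose and specificity.

5. **Skip 2B6 where it is unnecessary or harmful.** Platelets lack FcγRIIb, resting classical monocytes have comparatively little, and FcγRIIb measurements would be masked.

6. **Otherwise, retain it.** Use the block until several donors show no difference for your cells and IV.3 lot.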